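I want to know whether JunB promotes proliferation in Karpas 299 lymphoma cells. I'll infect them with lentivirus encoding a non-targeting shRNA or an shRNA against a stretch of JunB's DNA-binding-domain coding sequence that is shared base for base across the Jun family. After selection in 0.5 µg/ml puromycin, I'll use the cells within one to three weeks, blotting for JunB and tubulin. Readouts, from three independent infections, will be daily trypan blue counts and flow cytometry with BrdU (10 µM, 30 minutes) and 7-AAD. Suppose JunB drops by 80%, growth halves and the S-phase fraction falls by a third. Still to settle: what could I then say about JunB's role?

Let's go through what touches these cells. Lentivirus, hairpin expression and puromycin can all slow growth, but our control shares them, and we allow time after selection. Trypan blue and 7-AAD are added after sampling, and a 30-minute BrdU pulse is too brief to create this phenotype. None plausibly explains growth halving in one arm.

Now let's look at the hairpin. Any shRNA can repress unrelated transcripts through partial matches, which remains a possibility with only one sequence. Here, though, we have a much larger problem: the target is identical in JUNB, JUN and JUND. The silencing machinery recognises sequence, so we should expect c-Jun and JunD to fall too, perhaps about as much as JunB.

Would that matter? Karpas 299 is an ALK-positive lymphoma line with strong AP-1 activity, and it expresses c-Jun as well as JunB. Losing c-Jun, or losing several family members that cover for one another, could account for much or all of the effect. Our JunB and tubulin blots would look the same either way, and three infections would simply reproduce the ambiguity.

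So we could say that a Jun-family shRNA reduces growth and S-phase fraction, consistent with a requirement for Jun proteins. We could not say that JunB itself promotes proliferation. For that, we need at least two shRNAs against JunB-specific sequences, blots for all three proteins, and rescue with shRNA-resistant JunB at near-normal levels. If selective knock-down reproduces the defect and rescue reverses it, we can assign the role to JunB.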